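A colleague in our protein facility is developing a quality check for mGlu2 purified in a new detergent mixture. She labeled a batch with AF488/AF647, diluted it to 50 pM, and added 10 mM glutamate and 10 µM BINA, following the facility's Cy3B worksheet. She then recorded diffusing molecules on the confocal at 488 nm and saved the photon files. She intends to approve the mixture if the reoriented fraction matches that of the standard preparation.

These files should not decide whether the detergent passes. The worksheet's dose suits excitation near 532 nm, but at 488 nm BINA contributes fluorescent background. At a 200,000-fold excess over receptor, it can conceal bursts, and uncorrected light in the donor channel lowers apparent FRET while raising stoichiometry. She could end up attributing an optical effect to her purification.

The most useful correction is to repeat the recording with 1 µM BINA, keeping 50 pM receptor and 10 mM glutamate. A stock ten times more dilute will hold the solvent fraction constant. Her reference should be receptor in pH 7.4 buffered saline with 0.005% LMNG, 0.0005% CHS and 0.005% GDN, where this dose is expected to give distinct bursts and complete reorientation.

Next, she needs protein-free blanks of both detergent mixtures, with and without ligand, at the measurement power. These matter because the evidence for BINA's background is only a qualitative observation on one instrument. Each rate should fall well below the reciprocal of her maximum interphoton time, about 6 kHz for 0.16 ms.

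She should then multiply each burst's duration by the background rate and subtract that from its raw counts, separately for every channel and condition. Doing this to the old files would not restore events lost in noise.

The new detergent also calls for a fresh saturation check, as 1 µM is not a proven optimum. She should compare active fractions at 1 and 10 µM in that mixture using a Cy3B reorientation sensor. Domain closure is unsuitable because glutamate alone closes most domains and BINA adds no significant closure. If the lower dose falls short, she should titrate for one that is both saturating and dim, or stay with Cy3B if none exists.

Her final report should compare state populations rather than raw efficiencies and give the dose beside each dye pair.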